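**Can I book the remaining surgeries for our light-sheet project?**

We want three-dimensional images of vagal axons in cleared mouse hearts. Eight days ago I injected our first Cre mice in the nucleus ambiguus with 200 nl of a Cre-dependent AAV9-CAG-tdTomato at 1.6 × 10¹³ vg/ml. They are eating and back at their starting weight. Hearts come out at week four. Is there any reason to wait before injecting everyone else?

**Best answer**

Calling that dose tolerated on day eight would mistake surgical recovery for tolerance of the vector. Mice given AAV in the ventrolateral medulla can reportedly become ill without warning two to three weeks afterward, and yours have not reached that window. Hold the cohort, tell your veterinarian, confirm humane endpoints, and assess weight, breathing and activity every day.

For the next pilot, use one part stock to nine parts cold sterile PBS. Deliver 50 nl at three positions along the right nucleus, about 300 µm apart, with a five-minute wait at each. At 1.6 × 10¹² vg/ml, that totals 2.4 × 10⁸ vg, about a thirteenth of your present dose. Follow those animals to week four before committing the rest, because nobody has defined a safe limit.

Doses in this range can label axons in cardiac ganglia, but the evidence is slim and comes from immunostained sections. Check your cleared hearts against sections stained for tdTomato and PGP9.5. If only the sections show fibers, improve your whole-mount staining first.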